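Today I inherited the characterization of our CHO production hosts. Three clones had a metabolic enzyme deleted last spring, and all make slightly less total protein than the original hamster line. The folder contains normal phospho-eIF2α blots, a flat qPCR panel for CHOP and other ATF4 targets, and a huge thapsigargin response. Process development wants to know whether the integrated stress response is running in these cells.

I can't answer yet. Months of adaptation could hide weak signaling from these assays, however well they detect a thapsigargin shock. I need ATF4 translation itself, so I'll put red fluorescence behind its upstream open reading frames and drive GFP from a duplicate promoter. Across four cytometry days, I'll normalize median per-cell red/GFP to the same-day parent in vehicle, watching each color too. I'll believe a consistent rise across clones if ISRIB and enzyme re-expression each reverse it. With no established cutoff, those controls must carry the argument.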